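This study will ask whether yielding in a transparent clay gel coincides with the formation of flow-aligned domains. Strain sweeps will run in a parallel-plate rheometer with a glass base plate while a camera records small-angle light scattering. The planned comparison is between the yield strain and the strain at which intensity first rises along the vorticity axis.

Before loading gel, we will image a complete base-plate rotation at the sweep's optical settings. The instrument can produce vorticity-axis streaks that emerge as the plate moves, escaping a single blank and imitating an onset.

If every blank is clean, we will accept streaks that survive cleaning and reloading and follow strain reproducibly. If any is streaked, we will try cleaning or a clear position, then recheck. If streaks persist, we will mask and report those sectors, losing their gel signal too, and leave the onset undetermined.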